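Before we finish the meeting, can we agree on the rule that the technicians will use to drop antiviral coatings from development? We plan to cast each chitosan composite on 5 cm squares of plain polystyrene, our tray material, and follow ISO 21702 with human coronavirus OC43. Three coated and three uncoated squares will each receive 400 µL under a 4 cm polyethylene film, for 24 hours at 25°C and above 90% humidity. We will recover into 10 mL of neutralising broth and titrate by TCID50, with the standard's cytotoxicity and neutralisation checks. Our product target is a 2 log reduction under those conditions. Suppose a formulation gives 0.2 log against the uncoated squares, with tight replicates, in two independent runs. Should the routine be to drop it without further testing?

A 0.2 log reduction leaves about 63% of the control's infectivity, while your target leaves 1%, so we would be discarding a winner only if something had hidden a roughly sixtyfold effect. Noise is a poor candidate. Assuming a typical TCID50 error of 0.3 log per square, six squares per arm give a standard error near 0.17 log on the difference. That omits variation between runs, but your two runs agree, and the shortfall is 1.8 log.

I would take more seriously the chance that virus dies on the bare polystyrene, leaving both arms near the detection limit. Assuming an inoculum of ten million TCID50 per mL, 400 µL recovered into 10 mL gives about 5.6 log per mL, against a typical limit near 1 log. The controls would have to lose more than 2.5 log to hide your target. That seems unlikely under a humid film at 25°C, and although a weaker stock would narrow the margin, the standard already requires adequate recovery from the controls at time zero and 24 hours. A run squeezed against that limit would be invalid. Nor is polystyrene an unfair comparison, since it is the surface your coating has to improve on.

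Could the chitosan mislead us? Soaking up inoculum, holding on to virus or continuing to act in the broth would all make it look better than it is. Cytotoxicity could obscure the endpoint, but you check for that. It may well be less active near neutral pH, or perform differently on drying, but your target is defined under these very conditions. Poor contact is also an unconvincing excuse, because the liquid is only 0.25 mm deep, and a virion typically diffuses that far in a few hours.

So yes, I am confident we can agree the rule. A formulation giving 0.2 log in two independent runs that meet the standard's validity criteria is dropped without further testing.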